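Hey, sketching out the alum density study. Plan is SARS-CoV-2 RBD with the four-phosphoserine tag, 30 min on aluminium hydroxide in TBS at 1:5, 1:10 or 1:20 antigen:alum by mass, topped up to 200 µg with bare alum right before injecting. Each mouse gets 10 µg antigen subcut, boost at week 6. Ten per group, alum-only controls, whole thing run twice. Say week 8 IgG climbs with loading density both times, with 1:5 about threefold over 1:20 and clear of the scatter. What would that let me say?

Your groups get 50, 100 or 200 µg of loaded alum plus 150, 100 or 0 µg of bare alum. Antigen dose, tag and total aluminium all match, so a simple adjuvant dose effect cancels. What changes is how the antigen is spread over that alum.

Antigen could migrate onto the bare particles, but four phosphoserines bind by multivalent ligand exchange and should come off slowly, with little opportunity before injection. Any migration afterwards would make the groups more alike. It could shrink a real effect, but would hardly create a repeatable threefold gradient.

Incomplete loading at 1:5 could also leave the groups with different amounts of anchored antigen. However, 0.2 mg of protein per mg is within aluminium hydroxide's usual capacity, TBS supplies no competing phosphate, and the top-up would capture leftovers. A large unbound fraction is unlikely, and a supernatant assay would confirm that.

Bare alum necessarily rises with density when both doses are fixed. For it to explain the trend independently, it would have to be a much better adjuvant than loaded alum. That seems unlikely, since even the 1:20 particles are sparsely coated and all the particles meet tissue proteins after injection.

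You could say that, at fixed antigen and total alum, loading tagged RBD more densely onto part of the alum raises week 8 IgG, by about threefold from 1:20 to 1:5. Describe the ratios as loading densities at preparation. Stronger B cell receptor crosslinking is a plausible explanation, though this experiment wouldn't establish the mechanism or show better neutralization.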